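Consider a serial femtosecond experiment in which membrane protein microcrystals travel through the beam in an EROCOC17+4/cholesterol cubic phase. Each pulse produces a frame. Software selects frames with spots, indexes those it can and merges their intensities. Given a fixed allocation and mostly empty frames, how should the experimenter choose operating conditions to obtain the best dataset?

Ranking conditions by the share of hits indexed can pick the loser. Pulse rate f over time t gives ft frames. A fraction h hits, and a fraction q of those indexes, so N = fthq.

For A2A microcrystals in this matrix, cooling from 20 to 4 °C lowers q yet nearly doubles hq. Reflection measurements rise only about a third, so merging must decide.

Collect matching systems cold. For other cold-tolerant samples, run equal blocks at 20, 4 and 20 °C, dropping consecutive repeated orientations. Choose cold only if its merge beats both warm merges by more than they differ.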